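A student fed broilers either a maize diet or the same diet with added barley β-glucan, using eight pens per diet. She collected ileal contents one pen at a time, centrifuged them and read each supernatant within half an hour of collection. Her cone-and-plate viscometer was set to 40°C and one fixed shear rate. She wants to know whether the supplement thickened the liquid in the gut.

Compare the diets using the readings she already has.

**1. Which detail makes those readings suitable?**

They were taken within half an hour of collection. Trouble arises when digesta has been frozen and thawed, which can hide nearly all the thickening from β-glucan, probably through aggregation. Stored samples, controls included, need measuring before and after 10 minutes at 80°C. Hers never entered a freezer, so there is no storage loss to reverse.

**2. Would heating improve her answer anyway?**

It would not. She is asking about conditions inside the bird, which fresh, unheated material represents best. Heating can raise viscosity even in controls, and would take her further from that question.

**3. How should she calculate and describe the effect?**

She should take the natural log of each pen's viscosity and compare diets with a t-test. The fold change is exp(mean log for supplemented pens − mean log for control pens). She should report its confidence interval, the temperature and the shear rate, noting that supernatant readings exclude thickening by insoluble particles.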